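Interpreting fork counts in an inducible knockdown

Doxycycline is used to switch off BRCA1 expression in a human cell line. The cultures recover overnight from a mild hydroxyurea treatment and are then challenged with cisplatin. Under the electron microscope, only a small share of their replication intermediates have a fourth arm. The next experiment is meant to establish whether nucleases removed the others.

The customary test adds mirin and equates recovery with degradation, but mirin also acts on the competing gap-forming pathway. It reduces observable gaps and may encourage reversal itself, an idea that is still unsettled.

Instead, look for nascent-strand loss on fibers from identically treated cultures. Also omit both doxycycline and mirin, leaving fork protection intact, and ask whether hydroxyurea pretreatment still lowers reversal. If it does, and knockdown cells show extra gaps without tract shortening, favor infrequent formation. If their tracts shorten and mirin restores both length and reversal, favor degradation.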